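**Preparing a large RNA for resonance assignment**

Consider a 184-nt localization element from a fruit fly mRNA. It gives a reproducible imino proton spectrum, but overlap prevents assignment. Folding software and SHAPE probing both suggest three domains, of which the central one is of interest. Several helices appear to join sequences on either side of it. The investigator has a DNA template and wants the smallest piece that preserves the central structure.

None of the proposed helix boundaries rests on an assigned resonance. Models, even with probing, can invent stems and overlook real ones, so a tidy cut may leave half a helix free to pair elsewhere. A deeper cut can remove that strand and restore the fold. A misfolded fragment therefore does not mark the limit of trimming. Nor will a model reliably identify a terminal nucleotide that stabilizes a distant hairpin. The ends must be found experimentally.

1. Record a 1D imino reference of the intact RNA. Try 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, since mild acidity exposes more noncanonical signals. Use identical conditions thereafter.
2. Delete 10, 20, 30 and 40 nt from both ends together, continuing until the central region is reached. Count any residues added for transcription as part of each construct.
3. List gained and lost peaks. One clear gain makes a fragment suspect. Flank signals may disappear, but core signals may not. Provisionally call a peak core if any shorter fragment shows it at its reference position.
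4. Pair the existing primers in new combinations to cut asymmetrically in 10-nt steps. **Include constructs shorter than those that failed.** Reappearing native peaks point to a useful boundary.
5. Find neighbours that bracket a change, such as a longer one with extra peaks and a shorter one with missing peaks. Even if both fail, fix one end and extend the shorter **one nucleotide at a time**. Steps of two or three can skip the only good length. Then try trimming the opposite end.
6. Select the shortest construct with every core peak and no new ones. Overlay its imino NOESY on that of the intact RNA, and test activity if possible. Only now guide assignment with models that fit the observed noncanonical pairs.

Support for this procedure is narrow, covering one magnesium-free RNA finely scanned at its 3′ end alone. Your own scan will show whether yours is as sensitive. Matching spectra do not prove identical tertiary structure, and a single-domain RNA may lack a separable core.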